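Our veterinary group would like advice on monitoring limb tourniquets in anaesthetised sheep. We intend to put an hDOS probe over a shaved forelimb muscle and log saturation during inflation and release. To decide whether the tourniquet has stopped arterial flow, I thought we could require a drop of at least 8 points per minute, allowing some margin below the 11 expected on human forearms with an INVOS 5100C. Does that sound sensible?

That rule could fail perfectly good tourniquets and prompt needless tightening. In healthy young human forearms, hDOS falls at about half the INVOS rate or less, around 4 points per minute under complete occlusion, and also recovers more slowly. The gap is not established in sheep, so treat it as something to check for. The human hDOS figure needs checking as well.

Build your criterion from the instrument, probe spacing and muscle you will actually use. In a few animals, under your approved protocol, start with 3 minutes at 50 mmHg above systolic. Confirm independently, for example by Doppler, that the distal pulse is gone. Measure the slope over the first minute, the lowest saturation and the speed of recovery.

If an INVOS is available, repeat on that muscle half an hour later. This can uncover a large discrepancy, though it won't tell you its origin or which monitor is right. Accept a borrowed number only if it agrees within the variation between animals. Otherwise, set the criterion from your own sheep, and keep pulse loss as your confirmation of occlusion.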